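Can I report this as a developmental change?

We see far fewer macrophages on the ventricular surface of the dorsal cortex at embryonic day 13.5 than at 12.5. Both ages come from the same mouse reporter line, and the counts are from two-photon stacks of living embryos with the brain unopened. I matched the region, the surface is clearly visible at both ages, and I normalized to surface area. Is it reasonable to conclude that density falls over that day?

Best answer: Yes, for the region you imaged.

A low count on that surface deserves suspicion when the brain has been sectioned and stained. The macrophages merely adhere to the lining, so processing can dislodge them, even from cryosections on slides. For such work, people protect thick vibratome slices with a second layer of agarose before adding antibodies.

Your stacks came from living, unopened brains. There was no cutting, rinsing or mounting of sections to remove cells, so that explanation does not apply and you have nothing to redo. The direction also fits the known biology, since this population is much denser at day 12.5 than a day later.

Carry on with the normal analysis. Calculate attached cells per area for each embryo, show the individual values, and compare ages while accounting for litter. State how you staged the embryos, because timing matters a great deal here. Two-photon imaging reaches only superficial regions, so word your conclusion for the dorsal cortex and leave deeper ventricular surfaces out of the claim.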